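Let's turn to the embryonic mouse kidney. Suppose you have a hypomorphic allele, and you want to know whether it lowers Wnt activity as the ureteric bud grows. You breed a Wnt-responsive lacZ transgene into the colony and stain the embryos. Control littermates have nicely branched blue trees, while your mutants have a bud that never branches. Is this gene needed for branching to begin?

You can't say yet, because every mutant you examined has two genetic changes. A transgene brings regulatory DNA, an insertion site and neighboring variants. A healthy kidney may absorb all that, while one that is barely managing goes from slow branching to none. Your lovely controls cannot reveal this, since they have capacity to spare.

So breed four groups, preferably as littermates: wild type, wild type with lacZ, mutant, and mutant with lacZ. At the same stage, stain them all for cytokeratin, record whether branching began, and count tips. Then ask whether the mutation costs more branches when lacZ is present.

If the plain mutants branch a little, your defect lies in continued branching, and the transgenic chromosome is a modifier. Describe the phenotype from those plain mutants, and assess their Wnt activity through an endogenous target such as Axin2.

Nobody knows how often reporters do this, which is why you check your own. If both mutant groups are equally affected, and still have branches left to lose, you can reasonably use it under those conditions.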